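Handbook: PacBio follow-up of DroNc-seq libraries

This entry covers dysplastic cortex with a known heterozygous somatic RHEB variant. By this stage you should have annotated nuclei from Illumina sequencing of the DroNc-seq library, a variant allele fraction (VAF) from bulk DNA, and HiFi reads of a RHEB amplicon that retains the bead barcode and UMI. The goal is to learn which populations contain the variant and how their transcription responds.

These reads descend from cDNA of many nuclei amplified together, where chimeras and tag errors may create spurious molecules. Even an accurate consensus could therefore overcall mutants. That mechanism is untested and the limited evidence comes from nanopore work, so check each target.

1. Call a permissive set from barcode-matched reads, building quality-weighted UMI consensuses and then nucleus genotypes. This preserves coverage.

2. Call a strict set using only barcode and UMI pairs that Illumina assigns to RHEB. This adds separate evidence that each molecule existed.

3. Compare both mutant fractions with 2 × VAF × mean(1 − 0.5^n), where n counts molecules per genotyped nucleus. A severalfold excess suggests artifacts, so raise read and UMI thresholds and recheck.

4. Name carrier types from strict calls alone, because false calls can implicate unaffected lineages. Leave sparse types unresolved.

5. Compare expression with permissive calls only inside those types, for power, and confirm effect directions with strict calls.

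6. Check DNA before discarding microglia that remain mutant under strict calling, because labs disagree about whether they carry such variants.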